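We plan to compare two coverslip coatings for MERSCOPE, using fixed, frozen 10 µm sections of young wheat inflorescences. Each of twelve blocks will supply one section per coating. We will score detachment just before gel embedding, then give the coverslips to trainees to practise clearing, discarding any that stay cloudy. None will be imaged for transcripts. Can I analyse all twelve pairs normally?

Variation between blocks would be most people's concern, but your pairing handles it. What catches my eye is the discard rule, since filtering on a typical appearance can remove valid cases and distort what remains. Keeping only standard-length DNA fragments, for example, makes fragile chromosome-packaging particles disappear from maps.

Wheat sections stay visible even when usable, probably because of their cell walls, so your trainees may discard everything. For transcript imaging that would matter, and you would digest for a fixed day, hold without enzyme, and judge by DAPI and post-bleach autofluorescence.

But a filter can only bias results if it controls which observations enter them. Every detachment score will be recorded before clearing starts, so later cloudiness cannot change your comparison. Keep all twelve pairs and run the ordinary paired analysis, however the sections eventually look.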